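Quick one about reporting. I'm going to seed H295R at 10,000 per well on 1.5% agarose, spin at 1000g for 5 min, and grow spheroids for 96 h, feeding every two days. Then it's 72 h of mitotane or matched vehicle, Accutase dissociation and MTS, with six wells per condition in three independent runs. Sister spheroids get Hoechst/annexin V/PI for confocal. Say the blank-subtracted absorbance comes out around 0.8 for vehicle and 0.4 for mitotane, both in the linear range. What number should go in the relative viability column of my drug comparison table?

The ratio depends on the vehicle spheroids being a fair baseline, so I'd first consider whether they are already damaged before dosing. Five minutes at 1000g is a routine way to start aggregation and should kill few cells. Spheroids from 10,000 cells will be roughly several hundred micrometres across, so some central stress or death is plausible by four days. However, both arms share that history, and cells that are already dead contribute essentially no MTS signal to either. To create a twofold difference, the wells assigned to mitotane would need to start with about half as many living cells, and nothing in your setup would cause that. Your vehicle sister spheroids will also give you a view of background death.

The other consideration is that MTS measures reducing activity in the cells recovered after Accutase. Mitotane affects mitochondria, so some of the decline could reflect less activity per cell, alongside fewer cells. That is part of what MTS viability conventionally includes, and it doesn't alter the number. It does mean that you shouldn't translate the result into a percentage of cells killed, since slower growth also lowers the signal. The annexin V/PI images will help show whether death contributes.

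With blank-subtracted readings in the linear range, 0.4 divided by 0.8 gives 50%, and that is the number to enter. Normalise each run to its own vehicle, report the mean and SD across the three runs, and label it as viability relative to vehicle by MTS at 72 h, with the mitotane concentration alongside.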